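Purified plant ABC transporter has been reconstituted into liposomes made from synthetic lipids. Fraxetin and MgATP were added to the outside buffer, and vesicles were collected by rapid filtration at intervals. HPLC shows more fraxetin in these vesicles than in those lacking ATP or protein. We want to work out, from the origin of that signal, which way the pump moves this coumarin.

Read direction directly from vesicle fraxetin. In general, the amount enclosed equals parent plus conjugates. In living cells conjugates can dominate, so an exporter may lower the total while raising the parent. These liposomes contain no conjugating enzymes, so the second term is zero and the parent equals the total. Active transport is therefore vesicle fraxetin with ATP minus that without, corrected for any such difference in protein-free vesicles. A positive value means pumping into the lumen. External ATP reaches only outward-facing cytosolic domains, so this movement corresponds to export from the cytosol.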